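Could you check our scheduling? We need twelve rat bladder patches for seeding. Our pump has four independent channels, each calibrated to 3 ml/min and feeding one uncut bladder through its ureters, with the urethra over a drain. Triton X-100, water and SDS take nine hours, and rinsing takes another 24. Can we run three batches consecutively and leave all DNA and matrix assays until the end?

Uneven flow between organs would be the usual objection, but your independently calibrated channels dispose of that.

Your timetable does assume that a distensible container washes well through a small exit. Such containers fill up, and the resulting stretch and sluggish turnover probably damage the wall and let contaminants settle on it again.

An uncut rat bladder emptying by its urethra is just such a container. Expect thin patches with most of their glycosaminoglycan gone and two to three times the DNA left by open drainage. With assays last, you would spend all twelve before finding out.

Remove each apex before starting the pump, and clear or widen the opening if fluid gathers. Keep your timings, but treat the first batch as a pilot, comparing DAPI staining, matrix and thickness with native tissue. Allow time for a nuclease step if DNA exceeds 50 ng/mg dry weight. Then run the other two batches consecutively, also with the apex open.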